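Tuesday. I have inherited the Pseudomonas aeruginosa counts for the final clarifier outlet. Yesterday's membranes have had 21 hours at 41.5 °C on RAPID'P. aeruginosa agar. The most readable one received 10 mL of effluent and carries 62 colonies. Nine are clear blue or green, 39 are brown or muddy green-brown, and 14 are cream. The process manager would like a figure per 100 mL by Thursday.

If I rushed and reported the nine blue or green colonies as 90 CFU per 100 mL, I would mostly be counting the wrong organisms. In effluent, the bulk of the real P. aeruginosa look brownish. My presumptive count is therefore 48, although 480 per 100 mL would include bacteria that manage on a membrane but cannot grow directly on this agar.

Today I will restreak all 48 on the same medium, eight to a plate, and give them 21 ± 3 hours at 41.5 °C. That costs six plates. I expect about a quarter to drop out, with almost no loss of true colonies. Tomorrow I will count the streaks that regrow blue, green, brown or mixed, and multiply by ten.

Perhaps a tenth of the survivors will still be something else, so anything I freeze needs MALDI-TOF. These proportions are also thinly supported. To check them here, I will streak every colony from several membranes, cream ones included, on non-selective agar in parallel and identify them all.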